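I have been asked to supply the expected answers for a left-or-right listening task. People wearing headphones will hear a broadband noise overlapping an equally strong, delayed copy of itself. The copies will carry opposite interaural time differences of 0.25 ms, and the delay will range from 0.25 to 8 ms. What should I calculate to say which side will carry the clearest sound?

I should examine level differences across the whole spectrum, since one band can favor the lag while people hear the lead. For the overlap's bias at longer delays, I'll pool interaural time differences across 0.2–1.5 kHz bands and read the histogram's shift. Each sample gets the product of both ears' weights, 1/(1+exp(−z)), where z is the standardized envelope slope, because listeners likely emphasize rises. I'll predict the lag at 0.25 ms, probably owing to consistently lag-favoring levels, and mostly the lead at about 0.5–8 ms.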